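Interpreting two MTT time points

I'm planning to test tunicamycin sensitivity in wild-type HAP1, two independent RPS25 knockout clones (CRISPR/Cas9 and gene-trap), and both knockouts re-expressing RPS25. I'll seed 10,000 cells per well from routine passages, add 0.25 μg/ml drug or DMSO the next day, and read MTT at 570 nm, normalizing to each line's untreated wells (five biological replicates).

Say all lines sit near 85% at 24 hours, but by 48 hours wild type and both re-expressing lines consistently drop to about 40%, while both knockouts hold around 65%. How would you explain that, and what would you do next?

I'll start with the timing. Tunicamycin blocks new N-glycosylation within hours, but existing glycoproteins must turn over and ER stress must persist before cells die. A small effect at 24 hours followed by separation at 48 fits that sequence.

Could the knockouts simply carry chromosome changes? HAP1 ploidy is unstable, but two independently made clones would need to acquire similar resistance, and both would then need to lose it on RPS25 re-expression. Restoring one cDNA wouldn't correct a karyotype, so I can set that aside.

I also wonder about growth, since ribosomal mutants may divide slowly and so look resistant against their own controls. With a rough 16-hour doubling time, wild type doubles three times during treatment, and 40% represents about 1.3 lost doublings. The knockouts' 65% represents about 0.6. For the same proportional growth inhibition to explain both, the knockouts would need a doubling time near 34 hours, which would be obvious during passaging. Growing a quarter more slowly would give about 50%, explaining only part of the gap.

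Then there is crowding. If these are 96-well plates, 10,000 cells could exceed 100,000 by the final reading, approaching confluence and the top of MTT's range. But that would cap the fastest-growing untreated wells most, raising wild type's apparent survival and, if anything, narrowing the difference.

I would read this as RPS25 loss giving partial, reversible protection against prolonged tunicamycin exposure. Next I'd run a dose response at lower seeding density, with cell counts from the time of dosing and annexin V or caspase measurements, to separate reduced death from growth effects. I'd then follow XBP1 splicing, CHOP and a glycoprotein mobility shift over roughly 4 to 36 hours, to learn whether the knockouts experience less ER stress or tolerate the same stress better.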